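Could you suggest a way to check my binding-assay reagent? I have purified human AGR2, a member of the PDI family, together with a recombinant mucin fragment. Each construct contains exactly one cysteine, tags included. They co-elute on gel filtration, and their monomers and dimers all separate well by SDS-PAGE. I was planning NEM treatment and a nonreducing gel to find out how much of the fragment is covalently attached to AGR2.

Your plan is suitable. PDI-family complexes can read misleadingly low when a second active-site cysteine escapes NEM and cleaves the intermolecular bond during unfolding. Your proteins have one cysteine apiece, and the bond occupies both, so that reaction has no thiol to start it.

1. Add NEM to 20 mM and leave the sample for 10 minutes at room temperature to cap thiols on unlinked molecules.
2. Prepare two matched portions in SDS buffer, one without reductant and one with excess DTT. Heat both for 5 minutes at 95°C.
3. Run equal loads in well-separated lanes and scan without saturating the bands.
4. Calculate the linked fraction from the mucin fragment as 1 − (monomer without DTT ÷ monomer with DTT).
5. Check that the shifted material is the heterodimer. Any mucin homodimer also depletes monomer, so subtract its share.

You can take the result at face value within ordinary gel precision. No additional mutant is needed, and substantial monomer would mean that much of the fragment really is unlinked.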